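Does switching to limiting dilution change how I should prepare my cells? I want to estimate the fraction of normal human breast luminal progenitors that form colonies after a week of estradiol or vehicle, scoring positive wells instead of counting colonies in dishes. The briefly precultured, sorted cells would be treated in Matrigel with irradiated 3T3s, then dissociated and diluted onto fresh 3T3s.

However you count, feeders in the treatment gel raise the baseline and obscure most of estradiol's effect. In conventional colony assays, dense gels without them show roughly a doubling. Laboratories don't all agree, so run both gel types at 50,000 progenitors per well and see whether feeders increase your vehicle estimate and flatten the response. Rather than dismissing cells for static PGR and TFF1, try reading PGR, GREB1, H19 and ESR1 jointly at 24 hours and possibly a week. For your main series, treat dense progenitors alone and reserve 3T3s for the dilution plates.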